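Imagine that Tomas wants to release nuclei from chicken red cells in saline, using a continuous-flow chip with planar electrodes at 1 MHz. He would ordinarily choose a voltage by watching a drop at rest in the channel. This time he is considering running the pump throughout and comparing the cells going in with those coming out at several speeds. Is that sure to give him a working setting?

A lysis reading reflects the exposure that cells actually receive, and above planar electrodes this can differ between resting and travelling cells. With human blood in saline, resting red cells can collect on electrode centres and survive in a chip that lyses them under flow. The evidence is slight, and for chicken cells this is only a possibility, but his usual test risks rejecting a usable chip.

No, the new plan is not sure to find a setting. It tests the right conditions, but his chip may still be unable to lyse these cells at a useful speed without overheating.

Tomas should confirm that whole cells exit unpowered, then film both ends during about 20 seconds of drive. He should check that whole cells reappear afterwards, hold the outlet well below 55 °C, and cool between runs. If cells survive, he should slow down or raise the voltage, since faster flow needs more. Counting whole cells and free nuclei in the effluent, including an unpowered flush, will distinguish lysis from trapping. He should go ahead, and keep the chip only if those runs deliver nuclei.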